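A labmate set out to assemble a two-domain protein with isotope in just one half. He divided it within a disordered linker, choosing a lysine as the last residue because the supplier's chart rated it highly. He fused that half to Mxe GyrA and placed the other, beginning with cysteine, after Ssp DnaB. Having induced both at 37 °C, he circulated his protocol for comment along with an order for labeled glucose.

The most valuable revision is to put glycine immediately before GyrA. Lys, like Arg and Gln, scores well for cleavage, yet may let nearly half the fusion hydrolyze in cells at 25–37 °C. Expression, survival to harvest, thiolysis and ligation multiply to give the yield, so nothing downstream repairs that loss. Gly generally keeps it below about a tenth while giving better recovery than the chart implies.

This advice has a small evidence base, and experience elsewhere is mixed. It does not rank Ala or cover other inteins or folded junctions. He should hold the order and verify it as follows.

1. He should choose a native linker Gly, or a tolerated substitution, and keep a second junction available.
2. He should express without label at 25 °C for about six hours and run a thiol-free gel. With each intensity divided by the species' mass, loss equals intein/(intein + fusion). Heavy loss calls for another site or 18 °C, judged by intact fusion per liter because cold cultures make less.
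3. He should load chitin without thiols, then apply 200 mM MESNA in strong HEPES buffer, pH 7.4, for at least 12 hours at room temperature. A bead sample will reveal uncleaved fusion, and a mass 124 Da above the free acid confirms thioester.
4. He should examine the DnaB fusion too, since its cleavage in cells ranges from negligible to complete. A protease can expose the cysteine instead.
5. He should test ligation as close to 1 mM as the fragments tolerate, saving unreacted material to ligate again. For a homodimer, joining half the chains completes only about a quarter of the dimers.
6. He should assay function, because the junction will probably be mutated.

If both halves are soluble but still join poorly, split-intein trans-splicing in vitro can work at lower concentrations, although it changes several linker residues.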